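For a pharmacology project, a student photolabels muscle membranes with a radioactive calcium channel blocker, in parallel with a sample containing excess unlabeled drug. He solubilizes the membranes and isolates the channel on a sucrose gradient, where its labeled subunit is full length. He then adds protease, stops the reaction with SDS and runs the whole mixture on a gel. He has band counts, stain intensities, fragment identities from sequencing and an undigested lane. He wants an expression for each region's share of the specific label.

Start with how a band acquires its counts. Let L(i) be the specific label on fragment i, r(i) the proportion of that fragment reaching the gel, and k the counting efficiency. With nonspecific signal B(i), the band gives C(i) = k × r(i) × L(i) + B(i).

At matched loading, the competitor lane estimates B(i). Subtracting it leaves D(i) = k × r(i) × L(i). The measured share, D(i)/ΣD, therefore equals the true share, L(i)/ΣL, when r is the same for all fragments.

That condition can fail when a complex is cleaved before sedimentation in detergent and only its peak is collected. A labeled domain may detach and stay high in the tube while the rest sediments almost normally. Its r then approaches zero, and the retained shares are inflated. Such a design calls for identifying competable bands across the gradient.

This student sedimented the channel intact, cleaved it afterward and loaded the whole mixture. Detached and attached pieces reached the gel alike. Thus r is common to all fragments and cancels along with k, leaving the ordinary expression: share(i) = D(i)/ΣD.

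He can apply it as follows.

1. Calculate D for each band that sequencing assigns to the channel, correcting for any difference in loading between lanes.
2. Compare ΣD with the specific counts in the undigested lane, to check for ordinary losses such as small peptides running off the gel.
3. Map labeled and unlabeled fragments together, grouping precursors with their products. Treat ends inferred from mobility as approximate.
4. Add D within each region and divide by ΣD. Report separately any precursor that spans several regions.
5. If labeling per unit protein is also wanted, subtract the label-to-stain ratio with competitor from the ratio without it.

The resulting shares show where the probe attached. Because L includes crosslinking efficiency, they do not measure affinity or the number of sites.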